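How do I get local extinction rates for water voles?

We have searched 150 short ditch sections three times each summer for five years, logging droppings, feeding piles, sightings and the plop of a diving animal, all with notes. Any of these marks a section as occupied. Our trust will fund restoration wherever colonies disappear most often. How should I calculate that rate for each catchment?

Fix the occupancy states first, because one mistaken record can create both a colonization and an extinction. Old droppings can look fresh, and a plop may come from the next section.

Grade individual records by fixed rules. Clear sightings and unmistakably new vole droppings are unambiguous, while merely fresh-looking droppings, feeding piles and plops are ambiguous. Give each sign its own true and false detection probabilities, using y ~ Bernoulli(z·p + (1−z)·f), where z is that summer's occupancy. Setting f = 0 for unambiguous records separates the rates. Then calculate extinction from changes in z.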